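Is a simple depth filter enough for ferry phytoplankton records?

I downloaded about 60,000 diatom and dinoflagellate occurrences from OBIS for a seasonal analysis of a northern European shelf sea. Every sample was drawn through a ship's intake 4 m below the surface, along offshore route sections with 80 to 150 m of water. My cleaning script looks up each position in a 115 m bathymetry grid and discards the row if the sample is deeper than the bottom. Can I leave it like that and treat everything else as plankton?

You can leave it as it is.

Shelf downloads do sometimes suffer badly under this rule, losing around half of their depth-tagged rows. The likely reason is that they include many samples taken on the seabed, where being off by a metre or two decides whether a row survives. In that situation you would hold the failures for inspection and report them apart from a coarse check against the shelf break.

What matters is the clearance under the sampler, and your intake was always more than 70 m above the bottom. Normal disagreement between a ship's position and a grid cell will not turn that much water into less than 4 m. All your samples came from the water column, so you also have no seabed class to separate.

Make sure the grid gives depth as a positive number, since many store negative elevations. Then discard rows where sample depth exceeds bottom depth and proceed with the seasonal analysis. People report mixed losses from this filter, so print your own total. It should be zero or very close to it.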